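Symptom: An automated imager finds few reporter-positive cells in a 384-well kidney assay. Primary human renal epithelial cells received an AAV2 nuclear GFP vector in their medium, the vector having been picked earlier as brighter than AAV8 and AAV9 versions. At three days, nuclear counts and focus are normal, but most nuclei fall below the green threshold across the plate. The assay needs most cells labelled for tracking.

Likely cause: The capsid suits these cells poorly. Beating AAV8 and AAV9 says nothing about how AAV2 compares with AAV6, which is the better starting choice for human renal monolayers and kidney organoids. The difference can be as large as that between one cell in ten and nearly all of them. A lower threshold or longer camera exposure cannot reveal cells that were never transduced.

Remedy: Before extending the incubation or replacing the promoter, set up replicate wells with AAV6, AAV2 and no vector, keeping the cassette the same. Count a spare well and supply 100,000 vector genomes (vg) per cell. For 4,000 cells, that is 4 × 10^8 vg, or 4 µL of a working dilution at 10^11 vg/mL. Scan at 72 hours with fixed settings, define the threshold from vector-free wells, and divide green live nuclei by all live nuclei.

Confirmation: This preference rests on little evidence and its mechanism is untested, so repeat the check with each donor. Adopt the better capsid, then reduce the dose as far as tracking allows while monitoring survival and injury markers.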